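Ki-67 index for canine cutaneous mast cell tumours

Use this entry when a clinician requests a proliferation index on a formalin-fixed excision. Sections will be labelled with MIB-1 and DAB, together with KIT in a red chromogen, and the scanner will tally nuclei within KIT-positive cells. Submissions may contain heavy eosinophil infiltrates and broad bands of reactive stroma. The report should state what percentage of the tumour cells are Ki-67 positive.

A hasty report might dismiss an inflamed case as unreliable, or discard its pale nuclei, and so lose a valid result. Those precautions belong to counts of every brown nucleus in a section. There, stained inflammatory and reactive stromal cells enter the tally and can inflate both percentage and density. Our tally is confined to KIT-positive cells, which restricts it to mast cells, so the ordinary count of all positives is correct.

1. Outline the tumour, leaving out ulceration, adnexa, larger vessels and lymphoid follicles. The index should describe representative tumour tissue.

2. Review the run's staining controls as usual. Both labels must have worked, because the red identifies the cell and the brown supplies its Ki-67 status.

3. Run the standard analysis and record the number of nuclei in KIT-positive cells. This is the denominator. Eosinophils and stromal cells fall outside it, so they cannot dilute the percentage.

4. Record how many of those nuclei are DAB positive at the laboratory's usual threshold. This is the numerator. A brown nucleus in a KIT-negative cell is left out, whatever made it stain.

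5. Include weak, moderate and strong nuclei alike. Pale positives in this count belong to mast cells, and keeping only dark ones would omit proliferating tumour cells.

6. Divide the numerator by the denominator and multiply by 100. If density is also requested, divide the numerator by the outlined area in mm². Both figures then rest on the same mast cell count.

7. Describe the inflammation and stroma in the histology section of the report, since the clinician will want a full account of the lesion. Neither calls for an adjustment to this index.

8. State that the count was restricted to KIT-positive cells, so that readers know what was measured. Release the percentage without an unreliability flag, including for heavily inflamed tumours.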